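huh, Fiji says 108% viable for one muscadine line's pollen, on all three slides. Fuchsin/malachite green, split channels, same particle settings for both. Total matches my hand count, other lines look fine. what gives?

Since your total is right, the viable channel is overcounting, most likely by picking up small magenta blobs. In some grapes, viable grains carry these, probably cytoplasm squeezed out during staining. They show in the green (viable) channel but not the red (total), so a size cutoff low enough for aborted grains counts them as extra viable ones on every slide. The other candidate is large or patchy grains splitting into pieces.

Run Analyze Particles on the viable mask with Show set to Outlines and compare it with the photo. Outlines on blobs or debris mean you should raise the minimum size in green only, to just below the viable grains of your smallest-grained line. Keep red low so aborted grains still count. Several outlines inside one grain mean splitting, so add a Gaussian blur (sigma about 2 pixels) before thresholding, then Fill Holes before any watershed.

If the blobs overlap real grains in size, send your total-count outlines to the ROI Manager and classify each by its color, which can't exceed 100%. Check against a hand-scored image, then rerun every line, since others could be inflated without passing 100%.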